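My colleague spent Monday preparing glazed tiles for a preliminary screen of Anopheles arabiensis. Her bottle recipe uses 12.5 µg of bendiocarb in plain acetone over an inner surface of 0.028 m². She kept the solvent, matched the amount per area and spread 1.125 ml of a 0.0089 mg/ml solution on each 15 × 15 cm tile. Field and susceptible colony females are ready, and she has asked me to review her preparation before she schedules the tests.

Her conversion is appropriate. Matching by area fails badly for insecticides that need the adjuvant MERO, such as clothianidin and flupyradifurone. They can lose one to two orders of magnitude of potency on tiles, so both adjuvant and dose need fresh calibration. Her bendiocarb is in plain acetone, and it performs similarly on the two surfaces at equal doses per area. She can go ahead.

I went through the work in this order.

1. The bottle holds 0.0125 mg over 0.028 m², which is 0.446 mg/m².
2. Each tile measures 0.0225 m², so it needs 0.446 × 0.0225, or about 0.010 mg.
3. Delivering that mass in 1.125 ml requires 0.0089 mg/ml, which is what she prepared.
4. For each session, she should coat the tiles evenly and use the same drying, exposure and scoring times for every group. Tiles treated with acetone alone will reveal deaths from handling or contamination.
5. She should expose the susceptible colony alongside the field females and run standard bottles in parallel. Nearly all the treated colony mosquitoes should die. If they do not, she should check the stock, coating and timings before interpreting anything else.
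6. She should calculate mortality as the number dead divided by the number exposed, applying her usual correction for control deaths. Provided the controls behave, field survival is a reason to investigate resistance.

There is no reason to add MERO or to delay the screen for a dose search covering several orders of magnitude. The agreement between surfaces is approximate, and her routine colony control will show whether it is close enough in her hands. Because no tile discriminating dose has been validated, she should label these results as screening data and support any formal resistance claim with the standard assay.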